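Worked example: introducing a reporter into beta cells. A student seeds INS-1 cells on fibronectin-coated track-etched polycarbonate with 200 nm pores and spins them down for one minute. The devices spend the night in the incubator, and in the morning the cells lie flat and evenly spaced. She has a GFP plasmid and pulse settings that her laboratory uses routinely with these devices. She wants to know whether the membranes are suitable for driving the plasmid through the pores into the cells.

They are suitable. Surface choice becomes a serious obstacle when cells are pulsed within minutes of being spun down. Polycarbonate then delivers very little plasmid to INS-1 cells, even with fibronectin, whereas a thin alumina coating helps dramatically, probably because cells adhere and seal the pores sooner.

These cells, however, have had all night to attach and have visibly spread. Fibronectin is an established choice for cells cultured on the membrane, so she needs no further coating. She should apply her usual pulses and measure expression and cell count at 48 hours.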